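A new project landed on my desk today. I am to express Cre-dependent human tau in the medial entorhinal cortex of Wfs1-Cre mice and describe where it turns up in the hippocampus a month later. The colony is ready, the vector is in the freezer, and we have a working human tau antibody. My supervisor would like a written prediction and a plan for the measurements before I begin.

Wfs1-positive layer II cells project to CA1, and reelin-positive cells project to the dentate gyrus, so I am tempted to write "CA1 only." However, that holds only for dorsal injections. My prediction has to name a depth.

I will use 700 nl of AAV2/6-Flex-P301L tau, at about 3 × 10^11 genome copies per ml, at AP −4.85 and ML +3.45 mm from bregma. With DV −3.3 mm, I expect tau at four weeks in CA1 stratum lacunosum, CA1 pyramidal cells and the subiculum, with little in the dentate. With DV −3.7 mm, I expect dentate tau and weaker CA1 labeling, even with Cre working properly. For early Alzheimer-like spread, I want −3.3.

The evidence is slim and gives me a direction without a ratio or sharp border. I will therefore pilot both depths with a Cre-dependent reporter, co-stain for Wfs1 and reelin, and see whether axons end in CA1 stratum lacunosum or the dentate molecular layer. Changing age, volume or serotype means repeating this. A pan-neuronal promoter would label both pathways even dorsally.

In the main cohort, I will map each injection's center and ventral extent, and have someone classify placement without seeing the hippocampus. Dorsal and ventral animals will stay separate.

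I need both subfields measured in serial sagittal sections from about 0.9 to 3.2 mm lateral. I will count somata with at least twice the human tau signal of negative neurons in the same image, divide by subfield area, and subtract dentate density from CA1 density for each mouse. The difference should be positive dorsally and, less certainly, negative ventrally.

Lastly, is it transfer? Brains taken at one week should show tau largely confined to entorhinal neurons. CA1 also expresses Wfs1, so I will look for stray transgene RNA there by in situ hybridization. The dentate lacks Wfs1, so tau in its somata supports transfer.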